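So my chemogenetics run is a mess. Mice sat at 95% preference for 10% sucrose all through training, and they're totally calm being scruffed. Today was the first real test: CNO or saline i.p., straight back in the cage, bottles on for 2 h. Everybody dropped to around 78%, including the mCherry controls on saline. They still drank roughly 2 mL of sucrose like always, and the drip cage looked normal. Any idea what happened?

Most likely the injection made them drink more water. With 2 mL of sucrose, 95% preference means about 0.1 mL of water and 78% means about 0.55 mL, so you're explaining less than half a millilitre. Sucrose intake held, so this doesn't look like anhedonia, and the saline controls rule out CNO or the DREADD as the common cause.

Being calm in a scruff doesn't mean they're used to a needle. An unfamiliar i.p. injection, even of saline, can raise water intake in a short test, probably through stress. Give saline before sessions every day right up to the test, since the response can persist with alternate-day injections, and allow up to two weeks. Judge readiness by water intake on injected days, because sucrose intake and rest days can look normal throughout. Three consecutive sessions with water and preference back in their uninjected ranges is a reasonable rule of thumb. Waiting about 30 minutes before putting the bottles on gives CNO time to act, but don't count on it to replace habituation, and use the same delay on saline days.

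Next is leakage, if the test cages were opened or slid into the rack with bottles on while the drip cage sat still, or if aroused mice bumped the spouts. Use ball-bearing sippers, fit them last, and handle two or three drip cages identically. The third possibility is a hypertonic vehicle, which is worth checking if the saline was homemade or diluted from a 10x stock. Use a fresh sterile 0.9% vial, including for the CNO. Also confirm that the bottle sides and any deprivation matched training.

To separate these, first run one session with half the mice given fresh saline and half only scruffed, with bottles on immediately, and film the spouts. Extra water loss only in injected mice implicates the injection, and the video will show whether they drink or spill it. Loss in both groups points to the bottles or setup, while recovery in both suggests the old saline or a first-injection effect.

Repeat the test once water intake has settled, using the last saline sessions as baseline, counterbalancing CNO and saline and reporting both volumes. If injections keep disrupting it, train them to take CNO orally from a pipette. Should you expect a subtle effect, rebaseline on 1 to 2% sucrose, because 10% holds preference near the ceiling, and recheck the saline response at that concentration.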